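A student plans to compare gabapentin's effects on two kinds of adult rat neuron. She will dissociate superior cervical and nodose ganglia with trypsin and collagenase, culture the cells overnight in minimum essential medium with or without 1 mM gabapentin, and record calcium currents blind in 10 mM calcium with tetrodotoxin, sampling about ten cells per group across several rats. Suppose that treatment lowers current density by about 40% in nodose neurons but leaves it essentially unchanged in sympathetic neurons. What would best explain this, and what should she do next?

Gabapentin binds α2δ-1 and α2δ-2 subunits and, over hours, reduces calcium channel delivery to the membrane. Might it simply fail to enter sympathetic neurons? It uses widely expressed system L transporters, which also supply essential amino acids. At 1 mM overnight, roughly ten or more times therapeutic plasma levels, even modest transport should suffice despite competing amino acids in the medium.

The best explanation is therefore that nodose currents depend more on gabapentin-sensitive α2δ trafficking, through differences in subunit expression, channel composition or turnover. She should next compare α2δ isoforms and their surface levels in both neuron types, and use selective channel blockers to identify which current component falls.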